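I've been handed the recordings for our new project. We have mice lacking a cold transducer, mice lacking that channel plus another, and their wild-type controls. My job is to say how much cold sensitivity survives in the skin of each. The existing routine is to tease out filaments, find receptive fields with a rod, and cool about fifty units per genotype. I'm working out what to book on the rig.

Fifty units could easily skip a class making up a few percent of fibers, even one that responds to touch. If it fires strongly to cold, I'd underestimate what survives and might wrongly call the mutants equivalent.

So I need time for a second search in all three groups. I'll keep the skin at 33–35°C, hover ice over it without contact, and isolate anything that fires promptly for controlled cooling. I'll budget at least 100 filaments per knockout and log the silent ones too. Ice selects strong responders, so my responder percentage will come from the rod sample alone.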